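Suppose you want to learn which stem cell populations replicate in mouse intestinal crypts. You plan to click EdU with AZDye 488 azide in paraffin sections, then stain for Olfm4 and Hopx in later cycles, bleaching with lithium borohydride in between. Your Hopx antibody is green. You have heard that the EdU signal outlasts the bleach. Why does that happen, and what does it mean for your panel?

**1. Why does the EdU signal remain?**

The cause is not settled, although the effect is clear. In paraffin sections of mouse intestine, EdU clicked with AZDye 488 is still bright after two borohydride treatments, whereas channels that held Cy3 or phycoerythrin antibodies can be reused. EdU might start out brighter, or this dye might bleach poorly whatever carries it. Clicking itself has not been shown to protect a dye.

**2. What could go wrong if Hopx follows the click?**

The green image would contain both Hopx and leftover EdU fluorescence. A replicating cell that lacks Hopx could then be counted as a replicating Hopx-positive cell. Whether that happens depends on the relative brightness of the two signals, the imaging settings and the threshold.

**3. Which order should you use?**

Because Hopx needs green, stain and image it first. Bleach with 1 mg/mL lithium borohydride for 15 minutes, and reimage to confirm that its signal has disappeared. Then click EdU, which still works after borohydride. Put Olfm4 and every other later marker outside the green channel.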